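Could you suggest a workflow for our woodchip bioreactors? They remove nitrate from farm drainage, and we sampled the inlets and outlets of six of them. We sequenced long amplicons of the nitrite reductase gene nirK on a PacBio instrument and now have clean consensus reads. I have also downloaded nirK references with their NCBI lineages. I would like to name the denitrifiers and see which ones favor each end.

Relabel those references before training a classifier. Similar nirK genes occur in unrelated organisms, and related organisms can carry very different versions. Bootstrap votes therefore split among taxa, which can leave OTUs named only as Bacteria. Longer reads cannot repair that mismatch.

1. Place each reference copy on a protein tree with members of published nirK clades. Mark doubtful placements as unassigned, and keep environmental sequences that fall within clades, padding their missing ranks.
2. Attach the clade to all six ranks, from `CladeI_Bacteria;` down to `CladeI_Genus;`. Votes can then agree on a clade despite disagreeing on phylum.
3. Cluster your reads with OptiClust, starting at 97%. Greedy clustering can merge distinct variants, blurring names and differences between inlet and outlet.
4. Run classify.seqs on the representatives with a provisional bootstrap cutoff of 50, and report the clade plus the deepest supported taxon.
5. Compare ends within reactors using the full table, repeating rarefaction about ten times.

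More names need not mean correct names, so set the final cutoff using held-out references and check key OTUs on the tree.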